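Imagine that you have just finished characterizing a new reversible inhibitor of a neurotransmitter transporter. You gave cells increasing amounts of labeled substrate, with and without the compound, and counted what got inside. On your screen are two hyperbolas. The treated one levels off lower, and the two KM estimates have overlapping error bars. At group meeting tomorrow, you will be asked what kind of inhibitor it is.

Say “apparently noncompetitive,” because those error bars may be hiding a falling KM. Substrate can pile transporters up facing inward, and a compound that favors that shape gets stronger as substrate rises. Think of roughly threefold, though we have few examples to go on.

To decide, collect complete dose-response curves together at a twentieth of KM, at KM and at five times KM. Keep preincubation constant and uptake linear. Now put a confidence interval on the first IC50 divided by the last. Pure noncompetitive inhibition predicts one. Anything convincingly higher reveals some uncompetitive character.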